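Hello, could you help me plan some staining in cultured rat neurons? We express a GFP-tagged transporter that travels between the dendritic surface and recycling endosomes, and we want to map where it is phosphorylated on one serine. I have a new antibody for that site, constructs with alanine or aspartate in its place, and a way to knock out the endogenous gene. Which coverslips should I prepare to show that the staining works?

Prepare wild type with and without a recycling block, plus identically treated alanine and knockout controls. Score surface and endosomes separately against GFP. If phosphorylation is brief and accompanies uptake, the GFP-rich surface may stay unstained, with specific signal appearing only in trapped transporter. Untreated wild type alone could make a good antibody look useless.

Also blot the aspartate construct beside wild-type, alanine and dephosphorylated protein. Many antibodies miss it, but if yours binds it selectively, try it as a detection positive. Its epitope survives phosphatases, so it can stain surfaces that wild type leaves dark.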